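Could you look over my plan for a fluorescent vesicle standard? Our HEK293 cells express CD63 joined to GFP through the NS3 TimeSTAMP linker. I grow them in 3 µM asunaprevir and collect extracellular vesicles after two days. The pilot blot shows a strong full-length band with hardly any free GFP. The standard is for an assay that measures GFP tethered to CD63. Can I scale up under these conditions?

The usual approach is to protect the linker with inhibitor during production, and its flaw is that removing the drug afterward frees almost no cargo inside the vesicles. That matters when a protein must leave its anchor to work, in which case you would produce without drug. Your assay needs GFP to remain attached, so your conditions suit it and you can scale up.

Add 3 µM asunaprevir at transfection and maintain it through any medium changes. Harvest at about 48 hours and purify as you did for the pilot. Count the particles, then run equal numbers from the pilot and the large batch on an anti-GFP blot. Compare the full-length signal per particle, and calculate the intact fraction as fusion/(fusion + free GFP).

If the batches agree, freeze single-use aliquots and check one after thawing for fluorescence and intact fusion. Dropping the inhibitor would only allow some GFP to separate from CD63, reducing the very species you want to measure.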